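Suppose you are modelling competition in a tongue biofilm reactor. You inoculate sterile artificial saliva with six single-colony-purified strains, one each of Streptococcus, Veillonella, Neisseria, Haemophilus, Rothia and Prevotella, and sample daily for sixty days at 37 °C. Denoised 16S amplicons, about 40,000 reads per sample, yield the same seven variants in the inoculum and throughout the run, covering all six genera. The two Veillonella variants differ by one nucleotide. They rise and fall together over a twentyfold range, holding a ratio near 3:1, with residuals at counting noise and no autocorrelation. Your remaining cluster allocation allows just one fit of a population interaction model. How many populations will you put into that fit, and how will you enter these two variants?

Six purified strains went in, and seven sequence variants came out, with the extra one already present in the inoculum. Bacteria commonly carry several ribosomal operons that need not be identical, and Veillonella typically has about four. Three copies of one sequence and one of another would give exactly the observed ratio. The straightforward reading is six populations.

If merging the variants proved mistaken, the likeliest reason would be that the Veillonella stock contained two lineages despite colony purification. They would then have to keep the same proportions for sixty days while their combined abundance changed twentyfold. Even a small fitness difference should produce a trend, and independent fluctuations should leave excess variance or runs in the residuals. Neither appears. Two ecologically indistinguishable lineages remain possible, but these data could not assign them separate interaction coefficients anyway.

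A recurrent sequencing error would also track its parent, although one claiming a quarter of the reads after denoising is implausible, and it would not represent another population. A mutation arising during the run cannot explain a variant found in the inoculum. Tight cross-feeding could stabilize two strains, but I would expect some lag or displacement during such large swings, rather than counting noise alone.

Entering the variants separately has a definite cost. Their trajectories are almost perfectly collinear, so the fit could trade their effects against each other and spend the only run estimating meaningless parameters. Discarding the minor variant would merely waste reads.

I will fit six populations, summing the two Veillonella counts in each sample into a single trajectory. That sum measures gene copies, so it should receive the same copy-number treatment as the other five taxa if the model uses cell abundances. I am very confident that this is the right structure for the fit, and fairly confident that differing operons within one genome explain the pair. No further experiment is needed before running it.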